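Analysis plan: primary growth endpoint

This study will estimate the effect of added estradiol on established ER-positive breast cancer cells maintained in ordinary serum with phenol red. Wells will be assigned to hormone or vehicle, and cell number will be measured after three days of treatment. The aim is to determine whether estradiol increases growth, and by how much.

All wells will receive a complete replacement of medium and treatment every day. In unchanged medium, these cells release something that raises baseline growth and blunts the estradiol response, and adding more hormone does not overcome it. A null result after a single dose would therefore not establish saturation by background estrogen. Because replacement also slows control growth, both arms will be handled identically. The primary estimate will be the mean day-three count with estradiol divided by the mean count in daily replaced vehicle wells from the same experiment.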